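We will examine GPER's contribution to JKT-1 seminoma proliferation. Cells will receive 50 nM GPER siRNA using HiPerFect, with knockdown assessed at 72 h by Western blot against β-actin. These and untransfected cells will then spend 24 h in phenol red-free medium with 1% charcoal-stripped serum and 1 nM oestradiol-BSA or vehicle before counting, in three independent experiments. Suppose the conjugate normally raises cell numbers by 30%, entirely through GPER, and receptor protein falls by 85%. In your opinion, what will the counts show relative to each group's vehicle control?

An siRNA directs cleavage of its target mRNA, and the protein then declines through turnover and cell division. Silencing usually lasts several days, so an 85% reduction at 72 h should largely persist through the following 24 h. Oestradiol-BSA acts at the cell surface, and because its effect here runs entirely through GPER, removing most of the receptor should remove most of the response.

The comparison cells are untransfected, which raises the question of whether HiPerFect or siRNA in general could account for a lost response. Transfection can slow growth or cost some cells, but the conjugate and vehicle wells within the transfected group share that burden. If both lose a fifth of their cells, their ratio is unchanged. To mimic knockdown, the procedure would have to disable oestrogen signalling or leave the cells almost unable to grow, which is unlikely three days after a routine 50 nM transfection. A non-targeting siRNA is the usual way to document specificity, but its absence does not change the prediction, since the receptor carrying the whole response is mostly gone.

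Untransfected cells given the conjugate should therefore reach about 1.30 times their vehicle count, while knockdown cells should stay close to their own vehicle count. If the response scales with receptor abundance, the remaining 15% of GPER gives 0.15 × 30%, or a rise of about 4.5%, for a ratio of roughly 1.05. That figure is approximate, because signal amplification could let the remaining receptors support a somewhat larger response.

With three independent experiments, a residual rise of a few per cent will probably be indistinguishable from counting variation. The counts should show a clear increase of about 30% in untransfected cells that is largely or apparently completely abolished by GPER knockdown.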